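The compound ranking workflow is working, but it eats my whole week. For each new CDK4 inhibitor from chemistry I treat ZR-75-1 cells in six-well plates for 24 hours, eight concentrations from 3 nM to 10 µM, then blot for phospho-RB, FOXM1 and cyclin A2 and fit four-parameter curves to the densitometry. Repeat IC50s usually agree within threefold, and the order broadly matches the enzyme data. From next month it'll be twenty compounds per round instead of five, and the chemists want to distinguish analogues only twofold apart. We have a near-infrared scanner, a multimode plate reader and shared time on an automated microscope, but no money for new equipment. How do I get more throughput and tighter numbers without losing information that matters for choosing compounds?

I'd move the ranking to a 96-well in-cell western for phospho-RB on your near-infrared scanner, and keep blots for the finalists. Your three markers largely report the same pathway at selective doses, so you lose little for potency ranking, and the time saved buys the independent repeats that twofold differences need.

1. Seed about 10,000 cells per well in black, clear-bottomed plates, filling the edges with PBS. Allow two days to attach, and keep passage range, serum lot and the 24-hour treatment consistent.

2. Run ten threefold dilutions in duplicate, narrowing to twofold steps around the IC50 for repeats. Hold DMSO at 0.1%. Two compounds plus controls per plate makes ten plates per run.

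3. Include vehicle, 1 µM palbociclib and no-primary wells on every plate, plus a full palbociclib curve in each run. Put close analogues on the same plate.

4. Fix in 4% formaldehyde for 15 minutes, permeabilise with 0.1% Triton, block, and stain overnight for phospho-RB Ser807/811. Normalise to a cell stain in the second channel, and inspect that signal separately for toxicity.

5. Fit curves against the plate controls and average log IC50s from three separate days. Report confidence intervals and maximum inhibition. Resolving twofold differences takes roughly 1.5-fold repeatability or better, often with four or five runs, so call overlapping results unresolved.

Inspect the micromolar points before fitting, including on your old blots. Markers such as FOXM1 can partly rebound there, probably because a compound reaches CDK1 or CDK2 and holds cells in G2/M, where these proteins are abundant. That distorts a four-parameter fit, so fit only the descending part and report any repeatable upturn separately. Check it against DNA content and the chemists' CDK1 and CDK2 data.

Before next month, run five compounds you've already blotted, looking for a similar order and a Z-prime above 0.5. If the signal window is poor, or ZR-75-1 clumping makes wells noisy, try the microscope and score the percentage of phospho-RB-positive nuclei. With EdU and DAPI added, that's also the best follow-up for your top few, because G2/M accumulation or cell loss exposes off-target activity. An RB-negative line such as MDA-MB-468 makes a good counterscreen.

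Avoid ranking by ATP or MTT on the plate reader, since arrested cells keep growing in size and make the compounds look weaker than they are.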